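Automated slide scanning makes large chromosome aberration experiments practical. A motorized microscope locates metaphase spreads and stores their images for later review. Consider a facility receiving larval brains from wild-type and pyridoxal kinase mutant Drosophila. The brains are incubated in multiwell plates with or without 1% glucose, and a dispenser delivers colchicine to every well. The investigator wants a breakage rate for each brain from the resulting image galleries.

Uniform dispensing cannot guarantee uniform arrest. In mutant wells containing glucose, some two in five mitotic cells keep their spindles, while cells in the other wells lose them. The scanner may consequently find fewer usable spreads, and adjusting its settings cannot restore them.

Supplement every well with 1.7 mM tyrosine (0.31 mg/mL), which approximately halves resistance. Dissolve it in warm 0.7% NaCl, cool, and add fetal bovine serum to 10%. Incubate brains in 2 mL for four hours at 25°C, introducing 10 µM colchicine at 2.5 hours. After hypotonic treatment and fixation, collect about 800 metaphases from eight or more brains per condition. Report 100 × aberrations / metaphases for each brain.

Pyridoxal phosphate is unsuitable as a routine supplement because it improves arrest while suppressing the damage under investigation. Tyrosine appears to spare that damage, though evidence is sparse and restricted to one allele. Verify this with mutant glucose wells lacking tyrosine. Because galleries may omit anaphases, inspect the slides directly and measure residual spindles in parallel tubulin-stained brains.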